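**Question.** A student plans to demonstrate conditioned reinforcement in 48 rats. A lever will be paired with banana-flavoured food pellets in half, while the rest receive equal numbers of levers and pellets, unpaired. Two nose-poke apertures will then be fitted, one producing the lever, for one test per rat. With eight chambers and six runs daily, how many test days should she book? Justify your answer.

**Model answer.** Unequal familiarity with the lever might be suspected, but both groups see it equally often.

The booking depends more on whether one exposure to a new task is enough. When a preference develops slowly, stopping early makes it look absent. This can happen with ethanol cues, whose effect may be seen only in some later sessions and only in rats that engage the lever. Exploration is an unproven cause, and brief habituation may not help. Because laboratories' findings differ, an ethanol experiment should check its timing with about four daily tests.

This lever, however, predicts food. Food cues commonly reinforce nose-poking within one session, with no habituation described, so the standard design is appropriate.

Eight chambers used six times accommodate all 48 rats, and she should book one day. She should balance groups across runs, counterbalance the active side, withhold pellets, and test whether active minus inactive pokes is greater in paired than in unpaired rats.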